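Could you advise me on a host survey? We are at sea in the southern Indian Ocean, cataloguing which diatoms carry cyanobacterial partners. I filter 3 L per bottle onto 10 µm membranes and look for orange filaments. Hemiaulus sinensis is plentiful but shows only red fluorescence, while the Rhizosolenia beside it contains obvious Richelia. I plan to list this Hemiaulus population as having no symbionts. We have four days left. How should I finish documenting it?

Open some living cells before you make that entry. In North Pacific H. hauckii, Richelia can be as red as the chloroplasts and escape detection on filters, while remaining orange in neighbouring Rhizosolenia. That evidence concerns another species and ocean, so you need to test whether it applies to yours.

1. Make a gentle net haul at each remaining station and mount fresh material on glass in seawater. Do not rely on preserved samples.
2. Choose cells across many chains, count them, and inspect them intact.
3. Lightly crush them with the coverslip and tease out the contents. This step matters most, since intact cells can conceal trichomes.
4. Using an emission filter that passes red, look for trichomes ending in a heterocyst. Record colour and heterocyst number, keeping unreadable cells out of the denominator.
5. Multiply mean heterocysts per scored host, including zeros, by hosts per litre from your membranes. State that you assume this ratio is constant with depth.

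If well-dispersed cells still show nothing, report that none were detected, with the numbers of cells and chains examined.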